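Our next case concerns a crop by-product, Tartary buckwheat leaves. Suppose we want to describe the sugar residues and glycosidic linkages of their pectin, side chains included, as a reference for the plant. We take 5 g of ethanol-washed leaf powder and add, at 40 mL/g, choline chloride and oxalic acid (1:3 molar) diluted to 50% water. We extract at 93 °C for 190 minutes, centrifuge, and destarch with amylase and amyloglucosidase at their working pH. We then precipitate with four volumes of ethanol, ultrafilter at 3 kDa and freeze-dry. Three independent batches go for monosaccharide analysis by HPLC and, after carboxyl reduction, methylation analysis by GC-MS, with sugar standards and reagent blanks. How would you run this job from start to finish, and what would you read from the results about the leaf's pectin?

I first want to know what this solvent really is. At a 1:3 molar ratio, oxalic acid makes up about two thirds of the dry mixture, so at 50% water I have roughly 3 to 4 M acid, with a pH below 1. Holding that at 93 °C for 190 minutes amounts to an acid hydrolysis.

Would it damage enough to matter? Arabinofuranose linkages are cleaved by far more dilute hot oxalic acid, so I expect extensive loss of arabinans and of the arabinose on arabinogalactans. The labile apiose linkages holding rhamnogalacturonan II side chains will also break, and galactans will shorten, while the galacturonan backbone survives best. The released sugars and short fragments then leave in the ethanol supernatant or the 3 kDa permeate.

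My analyses would faithfully describe what remains: probably a material rich in 4-linked galacturonic acid, with some rhamnose and galactose, little 5-linked or branched arabinose, and altered proportions of terminal and branching residues. Three batches could agree beautifully, and neither standards nor blanks would reveal the loss.

For a plant reference, I would change the extraction. I'd destarch the ethanol-washed powder and measure its sugars and linkages directly, then extract sequentially with water, CDTA near neutral pH and cold sodium carbonate containing borohydride. Endopolygalacturonase would release more of the remaining pectin. I'd dialyse and freeze-dry the fractions, keeping the enzyme-released fragments, then run HPLC and methylation analysis, reducing carboxyls with borodeuteride to distinguish galacturonic acid from galactose. I'd also analyse the residue to close the sugar balance. A parallel oxalic acid batch, with its supernatant and permeate assayed for arabinose, would show the extent of stripping.

As written, the method describes an acid-resistant pectin core. I would not read its sparse side chains or missing linkages as features of the leaf.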